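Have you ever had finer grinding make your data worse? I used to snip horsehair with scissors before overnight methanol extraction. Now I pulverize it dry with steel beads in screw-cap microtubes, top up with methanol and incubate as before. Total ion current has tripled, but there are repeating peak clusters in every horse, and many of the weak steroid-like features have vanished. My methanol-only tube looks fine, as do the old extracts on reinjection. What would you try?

Finer grinding certainly can make data worse. My best bet is that the steel beads are scratching the tubes or cap seals, and the overnight methanol is extracting oligomers and additives from the damaged plastic. That would raise the total ion current and suppress weak features, which blank subtraction cannot restore. Your methanol-only tube was never milled, so it doesn't test this, while the old extracts largely clear the instrument.

First try tipping the dry powder, without beads, into a clean, tared tube or glass vial before adding methanol. Don't scrape or rinse the milling tube. You will lose some powder, so normalize to the mass transferred.

The next possibility is that grinding releases more material from the hair itself, such as lipids or grooming product residues. Heat damage during milling is less likely and wouldn't explain the clusters.

I would split one hair sample between snipping, your current milling, milling with transfer, and grinding in a steel jar or agate mortar. Alongside, mill two tubes with beads but no hair. Add methanol directly to one, take the other through a mock transfer, and incubate as usual. Clusters mainly in the first blank implicate the tube, seal or beads, and an unmilled soak of the beads will show whether they are simply oily. Clusters that persist with plastic-free grinding, but not in its blank, point to the hair.

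Check the repeat spacing too. A gap of 44.026 suggests PEG-type material, 74.019 silicone, 42.047 polypropylene and 14.016 or 28.031 lipids or waxes. To confirm suppression, add the same amount of a labeled steroid to each finished extract and compare areas. Missing features that return on fivefold dilution tell you the same thing.

How much transferring helps depends on your tubes, and some debris may follow the powder, so check the hair extracts as well as the blanks. Mill in cooled 30-second bursts, as few as you need. Tubes without O-rings remove the seal as a source, but even reinforced ones need the transfer. If plastic peaks remain, grind in steel and extract in glass with PTFE-lined caps. If the hair is responsible, wash it twice briefly with isopropanol and dry it before grinding, then clean up the extract by reversed-phase SPE.

Should none of this help, go back to scissors, which already gave you the features you wanted. Whichever you choose, use it for every horse, since particle size changes extraction yield.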